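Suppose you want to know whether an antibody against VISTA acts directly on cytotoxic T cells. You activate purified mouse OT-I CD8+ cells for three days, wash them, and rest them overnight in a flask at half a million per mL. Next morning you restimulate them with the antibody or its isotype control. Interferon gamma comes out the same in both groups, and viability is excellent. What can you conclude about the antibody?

Very little, because its target had probably gone before you added it. Activated mouse CD8+ cells reseeded below roughly three million per mL lose surface VISTA within 24 hours. You might stain them and blame activation, but activated cells can raise VISTA and carry it for over two weeks. Reseed them densely and it lasts at least three days.

So repeat the experiment, and after every wash, divide your live count by three million. That is the most medium, in mL, you may add. Eighteen million cells get six mL. Dispense 200 microliters per well into a 96-well plate, identically for both groups, and stay that dense during restimulation, since the loss can begin within hours. These cultures are hungry, so watch their color and survival, and feed by swapping out some medium.

Now, that threshold has only one laboratory behind it. Verify it by staining before the rest, after it and at readout, with an isotype control. Use untreated wells, since your treatment antibody could block detection. Unchanged interferon means something only when VISTA was there.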